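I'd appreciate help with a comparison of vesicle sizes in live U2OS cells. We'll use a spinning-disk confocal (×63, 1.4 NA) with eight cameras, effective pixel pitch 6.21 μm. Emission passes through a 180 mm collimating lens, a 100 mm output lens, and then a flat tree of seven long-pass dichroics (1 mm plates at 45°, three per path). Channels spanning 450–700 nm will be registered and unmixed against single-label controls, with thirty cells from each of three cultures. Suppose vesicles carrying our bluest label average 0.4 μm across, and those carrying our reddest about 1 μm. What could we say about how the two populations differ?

A tilted plate adds astigmatism to converging light passing through it, while front-surface reflection largely spares it. Your dichroics follow the output lens, so the bluest channel is reflected three times, whereas the reddest crosses three plates whose errors add in a flat tree.

Is that enough to matter? Magnification is 35, giving an image-side NA of 0.04. Three plates separate the line foci by roughly 0.8 mm, producing a blur about 30 μm wide, or 0.9 μm at the sample. A 0.4 μm red vesicle could therefore look nearly 1 μm across, so you cannot yet claim a size difference. Image 100 nm multicolour beads in both channels, then correct the astigmatism or size both populations through one path.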